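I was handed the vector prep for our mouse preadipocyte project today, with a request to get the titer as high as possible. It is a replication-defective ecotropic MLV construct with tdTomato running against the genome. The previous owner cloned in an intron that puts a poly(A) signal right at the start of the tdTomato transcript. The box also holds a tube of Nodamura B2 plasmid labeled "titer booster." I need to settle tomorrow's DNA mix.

I'm tempted to use everything, but that intron already heads off double-stranded RNA, so B2 could just drag my yield down. I'll use only transfer, packaging and envelope DNA. The evidence is slim, so any case for B2 must come from three or more paired preps against empty filler. I'll score wells under 20% red as fraction positive × cells seeded ÷ mL. If numbers are poor, I'll hunt for competing splice sites around the packaging signal. Spliced particles re-entering my human producers becomes a worry if we move to VSV-G.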